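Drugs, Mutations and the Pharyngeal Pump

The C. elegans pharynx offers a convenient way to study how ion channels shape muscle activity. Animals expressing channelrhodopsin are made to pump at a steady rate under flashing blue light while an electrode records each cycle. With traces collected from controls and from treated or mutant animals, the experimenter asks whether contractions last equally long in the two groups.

Measure through terminal bulb repolarization before concluding that duration is unchanged. The customary E-to-R interval ends with the corpus and can overlook later effects. Working blind, locate r, the small spike after R with matching polarity, and calculate t(r) − t(E). Where r is indistinct, leave it unscored. Timed this way, paced wild-type pumps lengthen under the L-type antagonist nemadipine-A, although experience elsewhere is mixed. Check your own preparation by filming how long the grinder takes to move from rest to full displacement.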